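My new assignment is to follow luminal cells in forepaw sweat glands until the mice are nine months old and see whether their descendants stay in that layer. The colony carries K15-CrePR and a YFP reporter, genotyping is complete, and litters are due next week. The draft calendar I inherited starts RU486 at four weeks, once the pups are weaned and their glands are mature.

I see why waiting seemed sensible, since it avoids multipotent progenitors. But separate lineages can share a promoter, and in mature glands K15 is active in myoepithelial cells too. Any that I marked could linger for months and pass for luminal offspring. A shorter or later pulse is unlikely to fix that.

I'll move daily RU486 to postnatal days 5–9, pilot the pup dose, and give none afterward. At day 22, I'll stain some paws for K18 and p63 and take confocal stacks. For each mouse, labeled myoepithelial cells over all labeled coil cells should be close to zero, with luminal labeling clearly above vehicle. Failing that, I'll reduce the dose or validate a different driver.

The remaining littermates will age to nine months, as will separately housed vehicle litters. I'll score coil, duct and epidermis separately and entertain a fate switch only beyond what baseline contamination and leak explain. This window hasn't given consistent results everywhere, so I'll also induce a few YFP adults to check that age matters in our colony.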